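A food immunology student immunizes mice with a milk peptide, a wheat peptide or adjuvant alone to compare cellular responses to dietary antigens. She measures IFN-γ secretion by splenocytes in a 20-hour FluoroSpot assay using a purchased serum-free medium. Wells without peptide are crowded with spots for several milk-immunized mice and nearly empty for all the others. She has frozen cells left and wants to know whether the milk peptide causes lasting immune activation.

**1. Do the nearly empty wells establish that the medium is inert?**

No. Serum-free media can contain proteins, and one immunogen may prime cells that respond to an ingredient, sometimes in only a few animals. Their spots would resemble activation carried over from the mouse.

**2. What should she run next?**

She should divide each mouse's thawed cells between the purchased medium and RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, without serum, albumin or replacements. Both portions then share the same freezing history. All groups need no-peptide, irrelevant-peptide and matching-peptide wells in both media, with 400,000 cells per well and peptides at 20 µg/mL for 20 hours. Evidence for the artifact is sparse, so she must test it directly.

**3. How should she read the outcome?**

Background confined to the purchased medium is medium-dependent, provided matching-peptide minus no-peptide counts hold up in RPMI. She should then adopt RPMI throughout. If everything disappears, she should check viability and a positive control. Background in both leaves lasting activation possible but unproven.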